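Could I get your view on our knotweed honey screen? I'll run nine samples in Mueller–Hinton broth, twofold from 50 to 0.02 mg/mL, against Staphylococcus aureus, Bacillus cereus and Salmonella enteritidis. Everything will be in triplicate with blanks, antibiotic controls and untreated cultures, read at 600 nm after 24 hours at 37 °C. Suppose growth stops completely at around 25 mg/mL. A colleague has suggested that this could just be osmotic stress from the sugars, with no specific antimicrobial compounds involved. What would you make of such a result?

Your colleague's idea can be checked by working out how much sugar is in the well. Honey is roughly 80% sugar, mostly glucose and fructose, so 25 mg/mL supplies about 20 g/L, or 0.11 M. That adds roughly 110 mOsm/kg relative to the untreated broth and lowers water activity by only about 0.002, equivalent to adding 0.3 to 0.4% salt. Salmonella and B. cereus generally keep growing until water activity falls to around 0.93 to 0.95, and S. aureus tolerates considerably less water still. Osmotic arrest would therefore need more than ten times as much honey as you have at that endpoint.

The honey wells also differ from the controls in acidity and colour. At 2.5% honey, the broth should absorb most of the acid, leaving the pH well within the growth range. Fermentation of the sugar could lower it later, but that requires substantial growth first, so it would not explain a clear well. Dark honey does absorb at 600 nm, but uninoculated blanks at each honey concentration will remove that contribution, and full growth would be obvious by eye anyway.

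I would read complete inhibition at 25 mg/mL as real, and for a honey quite potent, antibacterial activity that sugar osmolarity cannot explain. Report it as an MIC of about 25 mg/mL for the samples and organisms concerned, within the resolution of a twofold series. It would not identify the agent or show that it is unique to knotweed. Hydrogen peroxide, generated by glucose oxidase when honey is diluted, is the leading candidate, possibly helped by phenolics, and a parallel series with catalase would test that. A matched glucose and fructose solution would give your colleague a direct demonstration, and I would expect all three organisms to grow in it.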